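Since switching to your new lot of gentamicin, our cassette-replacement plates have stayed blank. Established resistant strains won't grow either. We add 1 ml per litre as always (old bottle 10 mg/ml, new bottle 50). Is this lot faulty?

The lot is probably fine. The new stock is five times as concentrated, so 1 ml per litre now gives 50 µg/ml instead of your usual 10 µg/ml. That can stop even resistant strains, particularly those with a single chromosomal cassette.

1. Pour fresh plates with 0.2 ml of the new stock per litre, added once the agar has cooled to about 55°C. Alternatively, dilute one part stock with four parts sterile water and keep adding 1 ml per litre.
2. Streak an established resistant strain and the sensitive parent on these and on antibiotic-free plates. Both should grow without gentamicin, and only the resistant strain with it.
3. Once those controls pass, replate any saved recovery mixture or repeat the transformation. The blank plates say nothing about whether your replacements worked.

If the resistant strain fails even without antibiotic, check the medium and revive it from the freezer. If it fails only on the corrected gentamicin plates, compare old and new stocks at 10 µg/ml in the same batch of agar, if you have any left, and send us the result with the lot number.

It's worth rewriting the recipe as a final concentration so that the next change of bottle doesn't catch anyone out.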